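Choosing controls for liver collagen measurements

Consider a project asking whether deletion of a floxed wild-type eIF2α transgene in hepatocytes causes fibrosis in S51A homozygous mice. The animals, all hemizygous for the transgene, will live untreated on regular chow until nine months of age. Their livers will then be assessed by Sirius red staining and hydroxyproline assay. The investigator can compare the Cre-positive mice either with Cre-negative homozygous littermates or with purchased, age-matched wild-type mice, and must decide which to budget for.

Littermates are the usual choice because they share the experimental animals' genetic background, early environment and housing. Here they also share the mutation and the transgene. Purchased mice would differ in several of these respects at once, making a change in collagen harder to attribute to the deletion.

Rescued homozygotes do become misleading when they stand in for normal mice under acute ER stress. Despite their healthy appearance, they die with extensive hepatocyte death within three days of 1 mg/kg intraperitoneal tunicamycin. Experiments needing a normal baseline under that challenge call for heterozygous transgene carriers.

This project involves no challenge. On a regular diet, rescued homozygotes of this line are adequate controls for survival and liver fibrosis for about a year, which covers the planned nine months. They are also the right comparator when the only question is what deleting the transgene in one tissue changes.

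Match the groups for sex, sample the same lobes, and score the sections blind to genotype. Budget for the Cre-negative homozygous littermates.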